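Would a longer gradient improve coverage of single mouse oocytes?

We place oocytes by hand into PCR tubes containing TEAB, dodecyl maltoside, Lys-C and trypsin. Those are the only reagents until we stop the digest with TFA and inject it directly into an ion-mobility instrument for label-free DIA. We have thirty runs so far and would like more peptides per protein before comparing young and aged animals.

Change the mix first. Your oocytes never meet a reductant, and no gradient will release cysteine peptides from disulfides. Try 1 mM fresh dithiothreitol alongside the enzymes. Leave out alkylation, since bringing the finished digest straight to pH 2 and keeping it cold suppresses reoxidation. Then rebuild your predicted library and search with unmodified cysteine, because the carbamidomethyl default assigns these peptides the wrong mass. The gain does not appear in every laboratory. Verify it by running treated and untreated oocytes in random order, searching each separately, and counting cysteine peptides and proteins.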